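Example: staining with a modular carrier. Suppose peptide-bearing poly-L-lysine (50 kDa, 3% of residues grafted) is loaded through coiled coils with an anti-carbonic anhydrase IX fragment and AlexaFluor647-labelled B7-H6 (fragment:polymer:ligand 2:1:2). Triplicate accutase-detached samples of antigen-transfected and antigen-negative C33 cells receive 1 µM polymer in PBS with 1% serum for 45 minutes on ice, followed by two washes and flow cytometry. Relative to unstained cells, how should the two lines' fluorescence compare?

With only 3% of its residues grafted, the backbone keeps about 97% of its lysine amines. That leaves roughly 200 to 400 positive charges per chain, and polylysine binds avidly to the sialic acids and heparan sulfate on cell surfaces, which is why it is used to stick cells to coverslips. Wherever the polymer binds, it brings the labelled B7-H6 with it.

Could this rival binding through the antibody fragment? At 1 µM, the backbone is present at about 50 µg/mL, ample to coat cells, and anionic sites far outnumber even an overexpressed antigen. The attached proteins and 1% serum may offset some charge, but are unlikely to mask it all. Ice suppresses uptake without preventing adsorption, and two PBS washes will not remove a chain held by many contacts.

Both lines should therefore be much brighter than unstained cells. The transfected line may be somewhat brighter than the negative one, but charge-driven binding is likely to narrow or hide the difference. A shift over unstained cells would not demonstrate targeting, and similar staining of the two lines would not mean that the fragment had failed.

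To reveal targeting, cap the remaining amines by acetylation or succinylation, or use a neutral backbone, and titrate the carrier downward. Compare both lines with and without the fragment, and include a viability dye, since polylysine at this concentration can damage membranes.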